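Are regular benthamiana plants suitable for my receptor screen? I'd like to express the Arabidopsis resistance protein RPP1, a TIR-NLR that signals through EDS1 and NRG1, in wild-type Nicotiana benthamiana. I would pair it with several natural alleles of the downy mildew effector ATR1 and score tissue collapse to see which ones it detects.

Yes. Special plants become useful when a transferred sensor activates N. benthamiana's NRC helpers without an effector, as Solanum americanum Rpi-amr5 and Rpc2 do. Those two are assayed in an nrc2/3/4 knockout supplied with S. americanum NRC2. Your receptor signals through EDS1 and NRG1 and does not use NRCs, so exchanging those helpers would gain you nothing. Include the usual patches of receptor alone, each effector alone and a known recognized allele with the receptor, and go ahead in wild type.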